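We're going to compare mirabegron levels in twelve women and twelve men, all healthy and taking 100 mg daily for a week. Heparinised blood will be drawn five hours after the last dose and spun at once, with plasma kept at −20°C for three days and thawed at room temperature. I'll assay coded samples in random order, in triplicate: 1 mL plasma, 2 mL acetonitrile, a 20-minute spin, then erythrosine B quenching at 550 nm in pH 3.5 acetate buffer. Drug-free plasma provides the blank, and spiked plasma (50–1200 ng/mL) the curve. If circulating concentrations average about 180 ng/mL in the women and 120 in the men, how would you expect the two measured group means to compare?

If the comparison came out wrong despite a good blank, curve and triplicates, the cause would have to lie in something the volunteers' samples experienced or contained that the standards did not.

One candidate is loss before extraction. Plasma butyrylcholinesterase can hydrolyse mirabegron, and freshly spiked standards would not reveal that. However, these samples are spun immediately, frozen for only three days and thawed once, and acetonitrile then stops enzyme activity. Any loss should be modest if extraction follows thawing promptly. A similar fractional loss in both groups would also preserve their ratio. Erasing the difference would require the women's samples to lose a third of their drug while the men's lost none, which is implausible with this handling and a random assay order.

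The other candidate is selectivity. Erythrosine B responds through ion pairing with protonated amines, so metabolites absent from spiked plasma could add signal, as could differences in individual plasma background. Mirabegron has appreciable circulating metabolites, although its glucuronides carry an acidic group that should weaken pairing. Metabolite signal that tracks parent exposure would raise both means and largely preserve the ratio. A shared background would compress the ratio but preserve the gap: an illustrative extra 30 ng/mL gives 210 versus 150, a ratio of 1.4. Cancelling the gap would take about 60 ng/mL more interference in the men, and nothing about these healthy, identically dosed groups suggests that.

The women's measured mean should therefore be clearly higher, at roughly 1.5 times the men's, with both within the calibration range and a gap of around 60 ng/mL. The direction is more secure than the absolute values, which could include some metabolite signal, but the planned storage and thawing are unlikely to change the comparison.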